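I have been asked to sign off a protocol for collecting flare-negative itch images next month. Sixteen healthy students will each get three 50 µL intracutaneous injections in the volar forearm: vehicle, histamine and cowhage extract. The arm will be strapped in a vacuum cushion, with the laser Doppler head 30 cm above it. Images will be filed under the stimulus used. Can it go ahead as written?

Movement artefact is the obvious fear with itchy volunteers, but the straps and cushion cover that.

What makes me pause is that the images get their labels from what an agent is supposed to do, and that supposition comes from a different way of giving it. What a compound does depends on what it touches. A tidy response at the surface tells me little about the cells further down.

For cowhage, the tidy response comes from spicules. Our needle would probably take the extract to deeper mechano-insensitive C-fibres, the ones responsible for widespread flare. Being non-histaminergic is no protection against that. I would end up with a folder marked "no flare" that was full of flares.

So I won't sign yet. Cowhage spicules redden only about 1 cm², but injected extract gives around 14 cm² and hurts more. To keep three matched injections, I need a different agent. β-alanine at 8.9 mg/mL will do. My instinct is to rule out BAM8-22 because it can release histamine, but at 0.04 mg/mL it causes at most a little local erythema, so it qualifies too. I'll specify synthetic interstitial fluid at pH 7.4 and make sure nobody uses the spicule-loading concentrations, which are 10 and 100 times higher, respectively. Then I'll pilot both, and review any trial with spreading flare or peak itch below 1 out of 10 before it gets a label.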